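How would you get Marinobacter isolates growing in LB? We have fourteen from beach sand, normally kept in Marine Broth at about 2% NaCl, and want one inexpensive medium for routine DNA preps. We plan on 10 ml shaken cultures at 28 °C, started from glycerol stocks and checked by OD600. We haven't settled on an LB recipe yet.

You know what these isolates like in just one background. An organism's preferred level of an ingredient can shift when the other ingredients change, so the familiar value is only a guess in a new broth.

If you simply made LB at 2% NaCl and some isolates stalled, it would look as though they missed something from seawater. You might go on buying Marine Broth for cultures that only wanted different salt.

That happens with Halomonas, which often needs more NaCl in LB than in marine medium. Its failures at matched salt don't establish a nutrient requirement, and most low-salt ones disappear at 8%, making that its default and 2% its fallback. The cause is unknown, and Marinobacter may differ in both direction and amount, so test before committing.

Prepare 10 g tryptone and 5 g yeast extract per litre with either 80 g or 20 g total NaCl. Put every isolate into both, and into Marine Broth as a viability control, for up to 14 days. Growth at 8% but not 2%, repeated on subculture, would show that salt alone is enough. Adopt whichever level serves your isolates, and investigate supplements only after that.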